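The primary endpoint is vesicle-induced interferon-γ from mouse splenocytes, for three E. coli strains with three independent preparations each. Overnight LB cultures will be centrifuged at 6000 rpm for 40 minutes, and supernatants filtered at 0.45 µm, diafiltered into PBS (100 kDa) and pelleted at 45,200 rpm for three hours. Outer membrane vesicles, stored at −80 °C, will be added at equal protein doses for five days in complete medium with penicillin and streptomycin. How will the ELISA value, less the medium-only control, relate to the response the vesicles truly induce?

The control-subtracted ELISA value should be a fair estimate of the interferon-γ that each vesicle preparation induces at the chosen protein dose, within ordinary assay variation.

A 0.45 µm filter can pass an occasional bacterium, which would pellet with the vesicles and be absent from the medium-only wells. To inflate the result, however, those cells would have to multiply or supply a stimulus comparable to the vesicle dose. Centrifugation removes most bacteria before filtration, the filter retains nearly all the rest, and any survivors then face freezing and medium containing penicillin and streptomycin. Growth is therefore unlikely, and a resistant population expanding over five days would turn the wells visibly cloudy and acidic. A few non-growing cells contribute negligible material, since each contains well under a picogram of protein, whereas vesicle doses are typically nanograms to micrograms.

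Diafiltration and pelleting remove most LB components and small soluble proteins. Lipopolysaccharide and lipoproteins in the vesicle membrane are part of the stimulus being measured, so their effects properly count towards the response. The medium-only wells account for spontaneous secretion and assay background.

Supernatants will be diluted into the standard curve's range, and the net values will be read as vesicle-induced interferon-γ accumulated by day five. Strains will be compared using the three independent preparations as replicates.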